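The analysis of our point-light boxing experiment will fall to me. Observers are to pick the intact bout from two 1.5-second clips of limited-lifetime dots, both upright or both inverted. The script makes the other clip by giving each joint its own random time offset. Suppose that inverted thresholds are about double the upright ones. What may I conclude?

I'd be reading a perceptual process from the gap between two stimuli, so I should ask what separates them. A disruption that hits both equally can leave no trace in the threshold. Foils made of intact, time-shifted limbs probably behave that way, still looking human, and their ratio stays near one even in observers who perceive biological motion.

Our script, however, shifts wrist, elbow and shoulder separately. The limbs are already internally disrupted, and scrambling individual joints is an established way of getting an inversion cost. Sharing offsets across limbs probably matters mainly for a matched whole-limb control, which we aren't running.

So the ordinary reading holds. I'll leave the script alone, compute each observer's inverted-to-upright ratio, and report a doubling as evidence of orientation-dependent biological motion processing.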